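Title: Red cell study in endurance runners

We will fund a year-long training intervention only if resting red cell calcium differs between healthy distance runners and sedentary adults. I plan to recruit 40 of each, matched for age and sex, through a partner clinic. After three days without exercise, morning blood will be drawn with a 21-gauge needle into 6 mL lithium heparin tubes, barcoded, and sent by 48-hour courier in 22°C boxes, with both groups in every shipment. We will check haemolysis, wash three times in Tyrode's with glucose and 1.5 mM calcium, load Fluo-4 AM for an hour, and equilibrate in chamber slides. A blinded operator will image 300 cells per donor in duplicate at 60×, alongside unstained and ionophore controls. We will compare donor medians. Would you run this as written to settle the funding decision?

Resting red cell calcium is an actively maintained quantity. The cells hold free calcium at roughly 50 nM against more than 1 mM in plasma, using a pump whose ATP comes entirely from glycolysis. What matters most, then, is whether they stay fuelled until you image them.

A 6 mL tube contains roughly 30 micromoles of glucose, and lithium heparin supplies no more. At room temperature, whole blood consumes roughly 1.5 to 2.5 micromoles per hour in that volume, so the glucose should be gone within about 12 to 20 hours. Your cells would spend a day or more without it, with ATP falling. Because heparin does not chelate calcium, the inward leak continues as the pump weakens, encouraging calcium loading, potassium loss and shrinkage, although laboratories report mixed results on whether calcium rises in heparinised blood kept at room temperature.

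Washing and loading in glucose-containing Tyrode's may restore some pumping, but you would then be measuring recovery from starvation. Shipping both groups together balances the exposure without preserving the original difference. A real difference could be erased, or a false one created if runners have younger cells that withstand depletion better. The haemolysis check could pass because these changes precede lysis, and the ionophore control only shows that the dye responds.

The other risks look smaller. A 21-gauge needle should cause little shear damage, and three rest days should remove most acute exercise effects. Haemoglobin attenuates fluorescence, but Fluo-4 is a suitable dye for red cells, and your unstained controls cover autofluorescence. Three hundred cells in duplicate should give a stable donor median.

I would not let the study as written settle the funding. Make one change: wash, load and image the blood within roughly four hours of collection, with similar delays in both groups, either by bringing donors to your laboratory or by imaging at the clinic. I am very confident that glucose would run out in transit, and fairly confident that this creates a serious risk of a misleading comparison, although I cannot predict its direction.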